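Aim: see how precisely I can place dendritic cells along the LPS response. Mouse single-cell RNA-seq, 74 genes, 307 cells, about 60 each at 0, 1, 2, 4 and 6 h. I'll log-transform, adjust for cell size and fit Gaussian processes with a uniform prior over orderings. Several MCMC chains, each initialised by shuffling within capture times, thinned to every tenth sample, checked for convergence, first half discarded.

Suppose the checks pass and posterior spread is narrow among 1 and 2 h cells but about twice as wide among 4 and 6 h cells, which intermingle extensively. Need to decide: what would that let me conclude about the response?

A cell can be placed precisely where expression changes steeply relative to cell-to-cell scatter. Where the fitted curves flatten or scatter grows, swapping cells costs little likelihood and the posterior widens. Groups are equally sized, so uneven sampling isn't the explanation.

Could the narrow early spread just be memory of initialising within capture times? That would require poorly mixing chains. But they start from different shuffles, agree after burn-in and freely carry cells across the 4/6 h boundary. Stuck chains would disagree about the early order, so I can let that go.

I can conclude that, across these 74 genes, the response passes through well-resolved states at 1–2 h and changes less, relative to variation between cells, by 4–6 h. That fits a rapid early response levelling off towards a shared late state. I can place early cells about twice as precisely, and should report the 4 and 6 h cells as an overlapping late phase whose fine order is unresolved.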